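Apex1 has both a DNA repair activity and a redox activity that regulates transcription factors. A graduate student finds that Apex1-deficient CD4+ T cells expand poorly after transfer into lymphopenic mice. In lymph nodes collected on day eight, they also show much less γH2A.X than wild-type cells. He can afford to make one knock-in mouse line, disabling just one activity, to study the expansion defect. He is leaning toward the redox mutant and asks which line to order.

**Question 1. Does the staining justify setting DNA repair aside?**

No. Wild type above knockout is the pattern to predict when Apex1-dependent repair fails in these cells. Vigorous, healthy T cell proliferation brings strong γH2A.X, which reflects kinase activity at breaks and stressed forks. Abasic sites are not breaks until something incises them, and the missing enzyme normally does that job. Deficient cells also divide less and die more. They can therefore be dim and heavily damaged at once, although the share due to each cause is unknown.

**Question 2. What should he measure before spending the money?**

He should first confirm the pattern, since it has limited support and other laboratories have had mixed outcomes. After setting a baseline with naive and activated normal cells, he should inject an equal mixture of congenically marked genotypes carrying a division dye. Between days five and nine, knockout intensity over wild-type intensity should be less than one within each animal. If matching for division and DNA content erases the difference, cycling is the likely explanation. Otherwise, diminished repair signaling gains credibility.

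Most importantly, he must count lesions independently. He should sort each genotype by division on day four or five and apply an aldehyde-reactive probe, expecting the greatest excess in knockouts that have divided more than twice. Increased cleaved caspase-3 and annexin V at about day five would complete the picture of failed repair.

**Question 3. Which line should he order, and what would settle the choice?**

The endonuclease-dead line is the better provisional choice. He can settle it by re-expressing three forms in knockout cells. If full-length and redox-dead Apex1 restore proliferation and eliminate lesions while endonuclease-dead Apex1 fails, the defect depends on repair. A redox mutant mouse would then probably miss the phenotype he wants to study.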